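When the calcium-binding drug BAPTA-AM stops cells clearing damaged mitochondria, a hasty reader concludes that this particular job needs calcium. Yet a customary dose can also stall the cell's general recycling machinery, exaggerating the specific requirement. Whenever a drug disturbs two routes to one measurement, the intended route is credited with both.

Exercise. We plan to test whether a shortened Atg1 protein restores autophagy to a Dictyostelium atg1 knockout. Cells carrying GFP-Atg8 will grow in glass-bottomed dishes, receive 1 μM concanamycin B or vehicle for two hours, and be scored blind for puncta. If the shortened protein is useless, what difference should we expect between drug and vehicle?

Solution. The count need not stay level. Like the calcium binder, concanamycin has effects beyond the one being tested, and GFP-Atg8 can mark aggregates and other membranes as well as autophagosomes. By two hours, counts can shift mildly even without autophagy, probably through those side effects. An upward shift would pass for partial rescue.

Here the exposure is what needs limiting, and the unrescued knockout supplies the limit. Run it beside wild type, with the same reporter, sampling drug and vehicle at 30, 60, 90 and 120 minutes. The minimum is reached when lysosomes are impaired and wild type reproducibly gains puncta. The maximum is reached when the knockout begins responding. Test the shortened protein at a time between them, even if inhibition is still incomplete.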